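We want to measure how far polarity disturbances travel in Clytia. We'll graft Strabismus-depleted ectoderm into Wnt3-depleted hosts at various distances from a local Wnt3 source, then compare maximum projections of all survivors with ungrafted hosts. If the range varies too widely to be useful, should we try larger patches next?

Your comparison removes the operation along with the knockdown, so anything caused by delivery will look specific. Chemists meet this when feeding acid and base into a dish to switch a surfactant: the resulting vortices also form without surfactant, possibly through buoyancy.

Your longest ranges may similarly be inflated by grafting. An incompletely integrated patch can act as an aboral pole and reorient distant cells without knockdown, probably through strain or altered adhesion.

Before enlarging anything, add matched control grafts and take deep actin stacks of uncompressed embryos. Flag protrusions, rosettes and rings of elongated cells before viewing polarity. Measure range around flush, unflagged grafts, expecting aboral reversal with normal oral and lateral neighbours. Keep them far from the Wnt3 source, which masks reversal nearby.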